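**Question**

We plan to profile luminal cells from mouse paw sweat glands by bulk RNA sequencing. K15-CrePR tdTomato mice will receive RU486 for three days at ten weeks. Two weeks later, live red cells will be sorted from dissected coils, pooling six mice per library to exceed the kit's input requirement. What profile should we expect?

**Model answer**

Scarce RNA is no obstacle, given the pooling.

However, a single label defines the sample, and whatever else bears that label will contribute to the average. Collecting every brain event stained by the astrocyte marker ACSA-2 adds neuronal and vascular RNA, possibly through clinging astrocyte membrane.

Here the extra cells would be myoepithelial. Expect that the profile may include contractile genes such as smooth muscle actin, wrongly suggesting that luminal cells express them.

K15 appears to become less selective as sweat glands mature, so even brief adult induction can label both layers. For a luminal profile, give RU486 daily on postnatal days 5–9 and sort at twelve weeks without further dosing. Because findings are inconsistent across labs, first co-stain early-induced and adult-induced paws for K8 and p63. Sequence the early group only if its labelled cells are essentially all luminal, both at day 22 and at sorting age.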